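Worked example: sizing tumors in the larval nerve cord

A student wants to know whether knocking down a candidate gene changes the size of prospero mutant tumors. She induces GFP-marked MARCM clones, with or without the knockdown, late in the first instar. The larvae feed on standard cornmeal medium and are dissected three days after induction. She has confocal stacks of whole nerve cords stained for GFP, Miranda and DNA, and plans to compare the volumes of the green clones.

Images like these arise when mitotic recombination produces a homozygous mutant cell that lacks the repressor GAL80. GAL4 then drives GFP in that cell and its descendants, which remain visible for as long as expression continues.

That dependence matters when clones are induced in mid-third instar and the larvae are kept from pupariating for about a week. Many mutant neuroblasts then become quiescent-like and lose GFP while retaining Miranda. Their clones appear to regress and must be identified independently of the reporter.

Here, however, the clones are only three days old, in normally feeding larvae. They are in their period of active growth and have had no prolonged arrest. GFP is an appropriate boundary, and the student should proceed as planned.

1. Code the files so that genotype is hidden during measurement. Confirm that each stack spans the full depth of the cord and that acquisition settings match.
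2. Segment the GFP channel in three dimensions, using one thresholding rule for both genotypes. If the label is on membranes, fill the enclosed cell interiors.
3. Inspect the outlines and trim away axon bundles. Apply the same rule for touching clones to both groups, and record how many could not be separated.
4. Calculate each volume as the number of voxels in the outline multiplied by the volume of one voxel.
5. Count the Miranda-positive cells inside each outline, using DNA to separate neighbors. This helps distinguish a change in neuroblast number from a change in cell size.
6. Summarize clones from the same region of the cord for each larva. Compare genotypes with the animal as the independent unit, and report the size ratio with a confidence interval.

A reliably lower GFP volume in the knockdown can be read as a smaller tumor. Whether slower division, death or differentiation produced it is a question for further experiments.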